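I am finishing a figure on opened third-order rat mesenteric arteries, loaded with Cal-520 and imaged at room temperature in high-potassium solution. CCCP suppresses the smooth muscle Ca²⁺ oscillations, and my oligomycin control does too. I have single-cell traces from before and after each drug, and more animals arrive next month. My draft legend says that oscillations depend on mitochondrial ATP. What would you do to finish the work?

Your legend needs an antioxidant test. Blocking ATP synthase leaves the respiratory chain reduced and can raise reactive oxygen species (ROS), which can inhibit IP₃ receptor-dependent oscillations. Part or even most of your oligomycin effect could be oxidative.

1. Give priority to six groups: vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, each with and without 10 µM MitoTEMPO. Image every artery before and after treatment.
2. Measure both total ROS and superoxide, as the latter alone may show nothing. Include pyocyanin as the positive control and N-acetylcysteine as the negative.
3. Fit an asymmetric least squares baseline to each cell's F/F₀ and divide by it. Extract spike amplitude and frequency, and take the plateau from the baseline. A steady plateau argues against reduced Ca²⁺ entry.
4. Express inhibition as 1 − after/before, averaged per rat. Compare it directly with and without MitoTEMPO, using Welch's test for unpaired groups.
5. Verify with TMRE that CCCP alone depolarizes the mitochondria.
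6. If you can, photorelease caged IP₃. A response that survives oligomycin but fails once CCCP is added supports separate mechanisms.

If MitoTEMPO relieves only oligomycin's inhibition, write that ROS contribute. Spiking that continues with the synthase blocked would argue against your legend, and CCCP would probably be acting through depolarization, perhaps by preventing Ca²⁺ uptake near IP₃ receptors. If both effects ease, ROS may underlie both. Where inhibition remains, confirm that MitoTEMPO stopped the ROS rise and measure ATP before naming it as the cause.

The supporting evidence is limited and other labs report mixed results, so see how much rescue you actually get. These experiments will neither identify the target of ROS nor exclude some role for ATP, particularly in warm, pressurized vessels.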